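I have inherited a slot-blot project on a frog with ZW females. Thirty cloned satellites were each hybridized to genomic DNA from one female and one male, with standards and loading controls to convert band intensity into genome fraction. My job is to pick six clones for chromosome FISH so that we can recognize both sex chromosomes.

Each slot holds one frog's entire genome. Autosomal copies can thus drown out a W block, and equal arrays at different places on Z and W give matching bands. Even my strongest female excess could be one frog's autosomal variant.

I'll pick three tandem clones for high or moderate abundance, whatever their band ratios. The other three will be biased (female/male at least 2, below 0.75, or female-only), most abundant first. Faint, strongly female-biased clones stay eligible because they may be W-exclusive. Then I'll map the sites in several frogs of each sex.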